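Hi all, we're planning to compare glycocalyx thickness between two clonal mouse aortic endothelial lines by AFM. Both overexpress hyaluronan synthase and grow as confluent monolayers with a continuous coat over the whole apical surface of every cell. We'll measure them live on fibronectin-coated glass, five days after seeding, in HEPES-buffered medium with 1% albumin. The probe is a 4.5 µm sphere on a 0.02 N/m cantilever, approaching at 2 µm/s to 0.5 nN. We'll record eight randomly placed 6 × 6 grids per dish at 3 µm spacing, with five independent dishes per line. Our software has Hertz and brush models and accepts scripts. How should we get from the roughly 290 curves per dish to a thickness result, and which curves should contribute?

A Hertz fit alone gives us a stiffness and blends the coat with the cell beneath it. For thickness we need the brush model, which estimates cell deformation from the high-force part of the approach and assigns the remaining separation to the coat. Assuming a typical modulus of 1 kPa, 0.5 nN indents the cell about 0.3 µm and bends the cantilever 25 nm, so both are measurable. Drag at 2 µm/s should be mostly a baseline offset.

Should we select curves that show a coat? With patchy coverage we would have to separate coated from bare sites, but here the monolayer is confluent and the coat continuous. Discarding thin readings would simply bias the result upward.

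Should we keep only cell summits? That matters on rounded cells, but endothelium is fairly flat, and even an assumed 15 degree slope inflates vertical thickness by under 4%. Glass beneath thin margins deserves more thought, since our contact radius of roughly 0.9 µm may rival the local cell height. It could raise the apparent modulus considerably. However, fitting each curve separately absorbs much of that stiffening, leaving a thickness error that should be a fraction of the 0.3 µm indentation. Overexpressed hyaluronan coats typically extend for micrometres, so this would matter only for a very small difference between lines.

That reasoning does require the coat to be nearly flattened at peak force, which a dense coat might resist. On the first dish of each line, we should check that the fitted modulus levels off over the upper force range, and raise the setpoint for both if it doesn't.

Each grid spans just 15 µm, so its 36 curves sample only one or a few cells. Random placement makes them representative, but our independent units are the dishes.

We can be fairly confident in the standard route. We script the same brush fit for every approach curve, excluding only technical failures such as a missing baseline or an unreached setpoint. We then take each grid's median brush length, average the eight per dish, and compare five dishes against five, reporting the difference in effective thickness with its confidence interval.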